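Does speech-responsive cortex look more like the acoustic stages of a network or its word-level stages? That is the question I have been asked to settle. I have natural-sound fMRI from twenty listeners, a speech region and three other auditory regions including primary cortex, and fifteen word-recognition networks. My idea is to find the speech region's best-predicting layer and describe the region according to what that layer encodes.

First I need to pick the layer twice, by regression and by representational similarity analysis (RSA), before interpreting it. In time-averaged auditory fMRI, these metrics agree only weakly on layers, although each replicates closely in group averages across networks and regions. A "word-level" verdict could pass a bootstrap and still change with the metric.

For each listener, I'll take the regional median of voxelwise best layers from cross-validated ridge regression. I'll also find the layer whose sound-pair dissimilarities have the highest Spearman correlation with the region's. Both become depths from 0 to 1, averaged over listeners.

Using all 60 network-region pairs, I'll correlate depths between listener halves within each metric, then across metrics. If the latter falls well below both reliabilities, my assignments are method-dependent. Then I'll test speech against primary cortex under each metric, paired within network.

Being deeper than primary cortex would not itself make the region word-level. I'll use "acoustic" or "word-level" only if both metrics land in those stages, and otherwise report the ordering they share.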